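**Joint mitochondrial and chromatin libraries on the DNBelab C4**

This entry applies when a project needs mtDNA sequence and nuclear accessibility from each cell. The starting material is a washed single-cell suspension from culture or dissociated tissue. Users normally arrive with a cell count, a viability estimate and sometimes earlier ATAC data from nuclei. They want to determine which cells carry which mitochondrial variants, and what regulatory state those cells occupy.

Centrifuge for 5 minutes at 4°C throughout.

1. **Fix in 1 mL of precooled absolute methanol for 10 minutes on ice.** This choice matters most. Expect roughly half to two thirds of fragments to be mitochondrial. Formaldehyde, the 10x convention, gives severalfold less on C4 and weaker transcription start site enrichment, conceivably because crosslinked templates amplify badly.
2. Spin at 300 × g, resuspend gently in 1 mL of cold PBS, and respin to remove the fixative.
3. Incubate for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. This admits the transposase, while omitting Tween-20 and digitonin helps retain mtDNA.
4. Wash three times at 400 × g with 1 mL of that buffer lacking NP-40, at pH 7.4, to clear the detergent.
5. Count with DAPI in PBS containing 1% BSA to set the tagmentation input.
6. Pilot every new material, because validation remains limited. Check mitochondrial yield, agreement with nuclei peaks, and leakage in a human–mouse mix.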